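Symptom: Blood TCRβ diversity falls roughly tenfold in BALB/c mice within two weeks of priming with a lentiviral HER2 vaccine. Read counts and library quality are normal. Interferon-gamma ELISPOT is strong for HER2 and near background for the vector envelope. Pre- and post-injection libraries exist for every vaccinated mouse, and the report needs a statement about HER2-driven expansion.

Possible cause: The vector preparation can produce a fall this large without any insert. The ELISPOT does not exclude that, because it detects one cytokine against the supplied peptides, while sequencing also registers any expansion against other particle proteins or producer-cell residues.

Fix: Sequence mice before and after empty vector, matching production, dose, route and schedule. Downsample all libraries equally. From clonotype frequencies p, obtain D = exp(−Σ p ln p), then compare per-mouse log10(D_after/D_before) between groups. Credit HER2 only with the additional decline.

If the declines match: The HER2 response may still be strong. Compare the summed frequency of clones above 1% and look for V/J biases recurring only in vaccinated mice. These may separate the groups when diversity cannot. Judge differences against mouse-to-mouse scatter, and confirm candidates in multimer-sorted cells.

If controls are unavailable: State that diversity fell after immunization and that the data cannot distinguish HER2 responses from responses to the preparation. Present ELISPOT separately as evidence that HER2-reactive cells exist.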